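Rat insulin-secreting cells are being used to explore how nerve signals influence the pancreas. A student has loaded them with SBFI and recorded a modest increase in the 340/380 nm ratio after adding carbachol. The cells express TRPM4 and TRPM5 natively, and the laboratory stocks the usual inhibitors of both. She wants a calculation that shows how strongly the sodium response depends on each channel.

Each reading arises from a resting ratio, B, plus an agonist increment, A. A blocker removes a fraction f of that increment but may add its own shift, D. The combination therefore reads B + D + (1 − f)A, and apparent inhibition against ordinary vehicle is f − D/A. When A is small, a modest D can reverse the conclusion.

In HGT-1 cells, D for 500 μM TPPO roughly equals A for 3 mM caffeine. Their combined rise is near 2A, so even subtracting D reveals no block, although TRPM5 knockdown removes most of A. Nicotine makes D negative there, while 9-phenanthrol adds spectral interference with SBFI. Whether rat cells share those baseline shifts needs checking with each drug alone.

The primary test should therefore avoid D altogether. Silence each channel separately, confirm by qPCR, and include mock and non-targeting groups. Giving every group its own vehicle yields S = R(carbachol)/R(vehicle) − 1, which equals A/B. Inhibition follows as 1 − S(knockdown)/S(control). Use six wells per condition across at least four independent experiments, and take a consistent reduction as support for involvement.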